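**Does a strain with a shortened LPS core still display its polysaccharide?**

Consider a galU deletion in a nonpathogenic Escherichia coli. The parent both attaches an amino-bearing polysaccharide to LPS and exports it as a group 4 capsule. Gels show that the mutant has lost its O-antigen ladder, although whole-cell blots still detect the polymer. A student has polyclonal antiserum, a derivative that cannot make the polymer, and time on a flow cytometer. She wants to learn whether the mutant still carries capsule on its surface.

She should fix the cells in dilute formalin before washing or staining them. Live staining is tempting because aldehydes react with amino groups and might spoil the epitope. However, this mutant has no polymer anchored to LPS, and its loose capsule probably comes away during handling. An encapsulated culture can therefore look faint or inconsistent. Polyclonal binding can survive fixation, and the amino groups probably let formaldehyde tie the chains to each other and to surface proteins.

1. Dilute an overnight culture to OD600 0.05 and grow it to 0.5, about 2.5 × 10^8 cells/mL.
2. Collect the cells with one gentle spin and no washes.
3. Resuspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin (about 0.2% formaldehyde). Exclude Tris, glycine and BSA, which use up fixative. Agitate overnight at room temperature.
4. Wash, then incubate with antiserum for one hour at 4°C. Titrate between 1:500 and 1:10,000 for the best separation from polymer-negative cells.
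5. Wash in PBS with 1% BSA and apply fluorescent secondary for one hour on ice.
6. Wash, post-fix in 4% formalin in PBS for 20 minutes on ice, and acquire. This late fixation alone would not rescue the signal.
7. Report mean fluorescence minus the mean of the secondary-only control.

The mechanism is inferred, and support is limited to one polymer and polyclonal serum. She should initially divide several independent cultures between live and fixed staining, with the negative strain and preimmune serum in both treatments. Fixation earns its place if specific staining is brighter and more reproducible with clean controls. If staining falls, she should suspect epitope damage and fix for less time.

Because polymer also occurs in the periplasm, her claim of surface location requires that fixed cells exclude an antibody against a periplasmic protein. Weak live staining alone never establishes that capsule is absent.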